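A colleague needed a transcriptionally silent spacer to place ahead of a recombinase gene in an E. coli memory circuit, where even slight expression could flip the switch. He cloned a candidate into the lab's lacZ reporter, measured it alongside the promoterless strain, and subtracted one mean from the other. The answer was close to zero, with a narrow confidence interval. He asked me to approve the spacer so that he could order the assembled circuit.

Subtracting the promoterless strain is customary, but it assumes that adding the spacer leaves the background alone. If the spacer reduces transcription arriving from upstream while supplying a little of its own, the two effects can cancel. His narrow interval would then surround zero even though the spacer could drive the recombinase. It places no upper limit on promoter activity.

I would hold the order and list the spacer as unresolved. He should identify its candidate −10 elements on both strands and make a version with one disabling substitution in each, such as adenine to thymine at −11 for sigma-70. Length and junctions must stay the same. He should then grow the original, the fully disabled version and the promoterless strain side by side, and calculate original minus disabled. He cannot borrow a correction from another insert, since the shift may differ in size and direction.

If the mutations reproducibly lower expression, the original spacer is active and unsuitable. If they do not, he has detected no activity from those elements in that medium, although an overlooked promoter remains possible.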